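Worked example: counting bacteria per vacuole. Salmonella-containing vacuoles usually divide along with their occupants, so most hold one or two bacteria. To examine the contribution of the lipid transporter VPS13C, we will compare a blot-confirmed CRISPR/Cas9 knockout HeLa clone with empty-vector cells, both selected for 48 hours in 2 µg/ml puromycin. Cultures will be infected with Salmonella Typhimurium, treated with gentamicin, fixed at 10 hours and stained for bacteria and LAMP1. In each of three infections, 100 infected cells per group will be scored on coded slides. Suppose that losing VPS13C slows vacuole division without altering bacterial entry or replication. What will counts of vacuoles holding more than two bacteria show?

A bacterium entering either HeLa line spends its first few hours in a maturing vacuole that acquires LAMP1, then begins dividing. By 10 hours there has been time for several divisions. In control cells, the vacuole usually splits in step with its occupants. In the knockout, bacteria multiply equally fast while the membrane divides more slowly, so daughters share a compartment for longer. Gentamicin mainly kills bacteria left outside, and fixation captures the imbalance while replication is still under way.

The knockout cell has also passed through editing and single-cell expansion, so it could carry an unrelated change affecting vacuoles. To overturn the prediction, that change would have to speed vacuole division or otherwise cancel the stated defect, and nothing suggests this. Clonal variation limits how firmly an observed difference can be assigned to VPS13C, but it is unlikely to reverse the direction.

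Some bacteria escape into the cytosol and multiply rapidly, forming clusters that could resemble crowded vacuoles. These lack a surrounding LAMP1 outline, so scoring only enclosed bacteria should keep that error small.

The knockout will therefore show a higher proportion of vacuoles holding more than two bacteria, and more infected cells containing such vacuoles, while control vacuoles will mostly hold one or two. Total bacteria per cell should be similar, distributed among fewer vacuoles in the knockout. The size of the increase depends on how much division slows, and restoring VPS13C should reverse it.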